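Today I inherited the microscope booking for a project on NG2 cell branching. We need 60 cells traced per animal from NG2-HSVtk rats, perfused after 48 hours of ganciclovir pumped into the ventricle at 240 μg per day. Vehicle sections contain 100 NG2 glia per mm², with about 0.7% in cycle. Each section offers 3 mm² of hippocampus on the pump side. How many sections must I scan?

One section would do if only the currently cycling cells died. However, survivors divide to fill vacancies and probably become targets in turn, so I expect over 99% to be gone by 48 hours.

That leaves fewer than 100 × 0.01 × 3 = 3 cells per section. I need more than 20 sections per rat, possibly far more. I will suggest perfusing at 24 hours, when roughly 15% remain. Since not every lab sees such depletion, I will count NG2-positive, Olig2-positive cells in the first brain before reserving time.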